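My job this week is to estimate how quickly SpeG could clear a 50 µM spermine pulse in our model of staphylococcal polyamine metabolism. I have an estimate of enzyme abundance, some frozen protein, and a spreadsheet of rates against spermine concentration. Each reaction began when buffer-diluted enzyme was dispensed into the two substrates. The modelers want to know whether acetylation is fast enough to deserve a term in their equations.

Most people would fit the spreadsheet and pass along the constants. But SpeG appears to need priming by polyamine, and starting without it can understate efficiency about a thousandfold and introduce sigmoidicity. I could wrongly dismiss acetylation altogether. I will remeasure with spermine in every dilution, pre-incubate at each concentration until rates plateau, and trigger turnover with acetyl-CoA. A matched unprimed series will show how much handling alone contributes, which remains uncertain. Nobody knows which state predominates in cells, so I will calculate clearance for both.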